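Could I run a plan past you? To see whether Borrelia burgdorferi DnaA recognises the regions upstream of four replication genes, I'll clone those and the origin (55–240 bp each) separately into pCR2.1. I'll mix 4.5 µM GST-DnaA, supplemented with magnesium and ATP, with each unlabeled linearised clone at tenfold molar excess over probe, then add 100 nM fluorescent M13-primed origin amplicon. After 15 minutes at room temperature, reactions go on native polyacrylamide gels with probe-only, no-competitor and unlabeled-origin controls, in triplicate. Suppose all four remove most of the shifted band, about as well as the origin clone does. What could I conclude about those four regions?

What strikes me is that each competitor is a whole linearised plasmid, so roughly 3.9 kb of vector accompanies just 55–240 bp of Borrelia DNA. Is that enough to compete by itself? Tenfold excess means 1 µM plasmid, or about 4 mM base pairs. That's nearly 900 bp for every DnaA molecule, and on the order of a hundred times the mass of probe. Even weak nonspecific binding could soak up the protein. Your M13-primed probe also shares its flanks with every competitor.

So I'd expect much the same loss of shift with any insert, or none. The origin control carries the same backbone, and matching it can't establish recognition. You could conclude that the plasmids compete, but nothing specific about those four regions.

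I'd add linearised empty pCR2.1 at the same concentration and, more usefully, titrate insert-only fragments against unrelated DNA of matching length and AT content, with some poly(dI-dC) throughout. A region that competes at clearly lower concentrations than its matched control would be one that DnaA prefers.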